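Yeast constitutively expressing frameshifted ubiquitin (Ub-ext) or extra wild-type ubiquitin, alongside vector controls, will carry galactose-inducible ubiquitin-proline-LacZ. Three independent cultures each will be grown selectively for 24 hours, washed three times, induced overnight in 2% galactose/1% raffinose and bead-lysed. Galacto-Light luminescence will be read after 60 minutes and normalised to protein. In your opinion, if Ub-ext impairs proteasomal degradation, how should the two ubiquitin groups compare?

Galacto-Light was designed mainly for mammalian extracts, and it relies on efficient lysis, low endogenous β-galactosidase and an enzyme that survives extraction. Your material should meet those conditions. Beads break the wall, Saccharomyces cerevisiae has no β-galactosidase of its own, and cold lysis with inhibitors limits vacuolar proteases. Extraction losses would have to differ substantially between closely matched strains to mislead you, which is unlikely.

The reporter itself was developed in yeast. Proline at the junction greatly slows ubiquitin removal, so the fusion is polyubiquitinated and rapidly destroyed by the proteasome. Extra wild-type ubiquitin could alter that turnover, but ubiquitin is not usually strongly limiting in healthy cells, and your vector control will reveal any shift. Unequal induction is also possible, although washing and overnight galactose with raffinose should remove most differences due to residual glucose.

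If Ub-ext impairs degradation, I would expect higher luminescence per unit protein in the Ub-ext group than in the wild-type ubiquitin group, because more active reporter survives. The wild-type group should stay low, near the vector control.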